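Crosses of the fungus Neurospora are used to measure how heavily it mutates duplicated DNA during sexual reproduction. One common partner, Mauriceville, largely fails to do this, probably because its rid gene is defective. Averaging both parents therefore understates the usual rate. A stock chosen for one virtue may be abnormal in other respects.

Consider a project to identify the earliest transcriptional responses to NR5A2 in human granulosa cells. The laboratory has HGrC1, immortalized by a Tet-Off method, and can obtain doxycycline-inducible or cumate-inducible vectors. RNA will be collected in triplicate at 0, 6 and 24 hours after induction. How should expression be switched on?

As with the fungus, the stock was picked for an unrelated quality, and its other properties will enter the measurement unannounced. Mauriceville lacks an activity, while HGrC1 has an extra one, the Tet-Off activator tTA. With a Tet-On vector, the earliest responses would be over before sampling began. The fungal parents can be scored separately, but no reanalysis could recover this missed onset.

The switch must therefore be chosen from the host's engineering history. HGrC1's tTA activates Tet-responsive promoters without doxycycline, even alongside rtTA3, so expression starts high and probably rises little. Choose the cumate vector, whose operators tTA does not recognize. Pilot it with and without inducer, and accept time zero as uninduced only if its transgene RNA is a small fraction of the induced level.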